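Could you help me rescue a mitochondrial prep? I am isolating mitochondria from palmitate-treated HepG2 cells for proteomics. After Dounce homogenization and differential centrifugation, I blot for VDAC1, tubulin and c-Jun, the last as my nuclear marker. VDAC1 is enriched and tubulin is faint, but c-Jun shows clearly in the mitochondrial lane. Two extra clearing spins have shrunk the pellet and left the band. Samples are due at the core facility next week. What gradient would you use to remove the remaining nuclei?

Hold off on the gradient, because you have not yet shown that any nuclei remain. HepG2 mitochondria contain c-Jun of their own, as well as Jun-D, so further purification can cost material while leaving that band intact. Test for histone H3, a structural component of nuclear chromatin, even if you must order the antibody.

1. Run 15–20 µg each of your nuclear, cytosolic and mitochondrial fractions, with the same amount in every lane.
2. Stop while the dye front is still on the gel and transfer to a 0.2 µm membrane, since H3 is only about 17 kDa.
3. Probe for H3, VDAC1 and tubulin, and make sure the nuclear lane gives a strong H3 signal.
4. Take a long exposure. If mitochondrial H3 is absent or barely visible, with VDAC1 enriched and tubulin faint, submit the samples regardless of c-Jun.
5. If H3 is obvious, homogenize more gently next time or repeat the 720 × g, 7 minute spin, keeping the upper 70% of the supernatant.

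When you read the protein list, remember that these markers do not assess endoplasmic reticulum carryover.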